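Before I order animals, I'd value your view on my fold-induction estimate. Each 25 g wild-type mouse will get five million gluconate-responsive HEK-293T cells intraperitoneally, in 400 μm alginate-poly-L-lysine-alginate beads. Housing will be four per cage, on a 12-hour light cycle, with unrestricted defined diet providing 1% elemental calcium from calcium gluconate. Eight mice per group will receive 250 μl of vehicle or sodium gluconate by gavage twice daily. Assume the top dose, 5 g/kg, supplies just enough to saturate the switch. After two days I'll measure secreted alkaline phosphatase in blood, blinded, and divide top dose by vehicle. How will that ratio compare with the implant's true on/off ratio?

The calcium gluconate in the diet catches my eye, because your vehicle mice will be eating the inducer. The traces of gluconate in ordinary food wouldn't worry me, but let me work out this amount. Each calcium ion comes with two gluconates, about 390 g for every 40 g of calcium, so 1% calcium makes the food nearly 10% gluconate by weight. A 25 g mouse eating roughly 3 to 4 g a day takes in 300 to 400 mg, or about 12 to 16 g/kg daily. Your top dose, given twice, supplies about 9 g/kg of gluconate a day once we subtract the sodium.

So the controls would eat more each day than the regimen that saturates the switch. Feeding is spread out, mostly over the night, and will give lower peaks than gavage, so they may not be saturated around the clock. But secreted alkaline phosphatase persists in blood for many hours, which will smooth over the daytime dips. The vehicle implants should be largely on, and gavage can add little.

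I'd expect your ratio to fall far below the true on/off ratio, quite possibly close to one, even with a perfectly good implant. Order a diet with the same calcium supplied as carbonate, check that the mineral mix has no other gluconate salts, and put all the mice on it for about a week before implantation.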